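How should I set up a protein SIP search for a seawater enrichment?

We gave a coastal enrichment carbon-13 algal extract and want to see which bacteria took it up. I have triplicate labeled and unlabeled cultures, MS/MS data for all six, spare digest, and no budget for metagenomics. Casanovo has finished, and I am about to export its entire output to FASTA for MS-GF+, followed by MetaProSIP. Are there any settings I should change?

Change the export first. Write out only predictions scoring above 0.99.

The full output is likely to be mostly wrong, and it contains lookalikes of your real peptides with identical mass and slightly different residues. Casanovo chose them because they fit your peaks, so MS-GF+ may prefer them too, and they pass decoy filtering easily. You end up with labeled peptides pointing to the wrong bacterium or to nothing. You can throw those out, but the right answers they beat stay lost. A smaller FASTA can therefore give you more correct labeled peptides.

Start by checking your inputs. Use predictions from unlabeled or lightly labeled runs, up to about 5% carbon-13. If your fed cultures are heavily labeled, remeasure the spare digest with an equal amount of unlabeled peptides added, so there is something to identify.

Pool those predictions, apply the cutoff, set MS-GF+ to no cleavage, and pass the hits at 1% FDR to MetaProSIP.

Next, tune the cutoff. It rests on a narrow base of simple communities and Casanovo 3.5, so try a few values on either side, each with its own complete search. Just subsetting your first results hides every rescued peptide. See which spectra get new assignments, and go with the value giving the most labeled peptides seen in at least two samples that match reference proteins from believable marine organisms.

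To check errors, append tryptic peptides from something that cannot be in your cultures and compute E(1 + 1/r)/(T + E). E is the number of foreign peptides identified, T is the number of target peptides identified, and r is foreign entries divided by target entries. Around 1% is realistic. This won't catch the lookalikes, so monitor the proportion with no reference match as well.

Finally, call taxa by lowest common ancestor, counting leucine and isoleucine as one residue and demanding three replicated peptides per taxon. BLAST any labeled peptides that land nowhere or somewhere odd. Bear in mind that a rare bacterium could be feeding without showing up.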